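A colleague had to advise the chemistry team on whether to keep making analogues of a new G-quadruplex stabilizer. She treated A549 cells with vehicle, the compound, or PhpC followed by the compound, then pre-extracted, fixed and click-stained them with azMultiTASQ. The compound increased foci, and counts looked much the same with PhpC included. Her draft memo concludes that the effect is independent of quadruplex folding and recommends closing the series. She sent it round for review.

These data do not justify closing the series. The memo treats both drug conditions as starting from the same level, yet PhpC by itself can raise azMultiTASQ counts in pre-extracted cells, by severalfold in the cytoplasm and less in the nucleus. Similar totals could conceal a higher floor and a much weaker compound response. Support for that rise is narrow, so she should check it in A549 cells.

She should repeat the work as follows.

1. Run vehicle (V), compound (L), PhpC only (P) and the combination (PL) together. Give 20 µM PhpC one hour ahead of a four-hour treatment at the lowest subtoxic dose that dependably induces foci.
2. Obtain nuclear and cytoplasmic means for every independent experiment, and report P/V.
3. Confirm that L/V is clearly greater than one, compute R = (PL/P)/(L/V), and test whether log R is negative across experiments.
4. Verify that PL − P is smaller than L − V and that dense foci are still countable.

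Passing these checks would support folding dependence and remove the memo's reason for stopping synthesis.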